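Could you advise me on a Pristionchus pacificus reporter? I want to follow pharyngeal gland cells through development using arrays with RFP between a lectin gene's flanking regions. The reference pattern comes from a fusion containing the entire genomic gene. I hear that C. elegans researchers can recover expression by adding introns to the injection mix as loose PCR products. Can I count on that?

Treat it as a promising thing to try. C. elegans glb-12 flanks fail in the somatic gonad without native introns, and co-injected fragments restore expression. Your lectin gene may share neither the requirement nor the response, but using flanks alone risks transgenic animals with dark glands.

Amplify all its introns as short products. Inject the reporter with and without them at 2–6 ng/µL, matching total DNA, and inspect the glands in about ten animals from each of three lines per mix. Start your developmental series with whichever mix reproduces the reference pattern.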